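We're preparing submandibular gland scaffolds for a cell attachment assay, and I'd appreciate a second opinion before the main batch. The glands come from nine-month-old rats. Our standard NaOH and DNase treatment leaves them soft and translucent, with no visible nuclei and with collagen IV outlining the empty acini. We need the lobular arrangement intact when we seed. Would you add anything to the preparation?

Go ahead with your standard preparation. An extra stabilizing step, five minutes in 5 mM EDC crosslinker before cell removal, is meant for embryonic or newborn tissue, whose immature matrix can collapse once emptied. Your rats are nine months old, so their matrix is mature, and the outlined acini show that it is holding its shape. Crosslinking could also retain cell-surface proteins that would complicate an attachment assay. Make your routine comparison with native sections, confirm cell removal, wash thoroughly, and equilibrate in medium before seeding.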